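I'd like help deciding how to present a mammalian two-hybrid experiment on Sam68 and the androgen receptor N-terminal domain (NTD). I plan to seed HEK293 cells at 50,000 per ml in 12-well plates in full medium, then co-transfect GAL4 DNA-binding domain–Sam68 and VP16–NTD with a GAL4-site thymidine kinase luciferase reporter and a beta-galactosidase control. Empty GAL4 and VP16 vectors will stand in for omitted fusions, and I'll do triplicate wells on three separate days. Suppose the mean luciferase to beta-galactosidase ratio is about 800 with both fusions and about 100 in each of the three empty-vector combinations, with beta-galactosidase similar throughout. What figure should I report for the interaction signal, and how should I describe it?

I'd start by asking whether either fusion could produce this signal alone. VP16–NTD is the obvious candidate, since it joins two strong activation regions and might stimulate the thymidine kinase promoter without Sam68. To explain the result, it would have to give something near 800 with empty GAL4. It gives 100, the same as both empty vectors, so that explanation fails. GAL4–Sam68 with empty VP16 also gives 100, so the bait shows no autoactivation or repression that would complicate the baseline. Similar beta-galactosidase values rule out a shrinking denominator.

I'd also consider whether the signal means direct contact. Sam68 binds RNA and many nuclear proteins, and the NTD recruits coregulators, so a bridging partner is plausible. That limits the wording without changing the number. The size of the response also depends on expression and activation strength, so I wouldn't treat it as an affinity.

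I'd report an approximately eightfold increase over the empty-vector controls, from 800 divided by 100. The three controls measure the same basal activity, so I wouldn't add them together. I'd plot all four conditions relative to GAL4–Sam68 plus empty VP16, averaging the wells within each day and showing the three daily values with their mean and spread. My description would be: “Co-expression of GAL4–Sam68 and VP16–AR NTD increased normalised luciferase activity about eightfold over either fusion alone or empty vectors, supporting an interaction between Sam68 and the AR N-terminal domain in HEK293 cells.”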